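A botanist would naturally assume that removing hydrogen peroxide with potassium iodide leaves other oxidants alone. Yet repeated dosing of Arabidopsis buds raises the petals' superoxide signal, for unknown reasons, so altered cell shapes could reflect either change. An outcome records everything a treatment does, whatever it was chosen for.

**Exercise**

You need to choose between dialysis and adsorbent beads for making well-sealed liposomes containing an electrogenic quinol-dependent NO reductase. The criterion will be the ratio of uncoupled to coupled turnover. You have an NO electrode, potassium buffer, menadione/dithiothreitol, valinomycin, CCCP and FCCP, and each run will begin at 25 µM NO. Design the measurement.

**Solution**

The ratio credits a whole rate change to loss of the gradient, much as the botanist credits a shape change to loss of peroxide. The chemistry is unrelated, but here too something goes unwatched, namely the enzyme's own activity. If the uncoupler lowers it, both methods will seem to give leakier vesicles than they do.

Valinomycin is known to inhibit one quinol-dependent NO reductase directly, which can mask stimulation. Begin, therefore, with enzyme in detergent, which has no gradient to lose. Test each ionophore at its working concentration against solvent, without assuming that FCCP behaves like CCCP. Uncouple fresh vesicles using only a protonophore that leaves this rate intact, with 10 µM CCCP as first candidate. Finally, let NO fall to a common value, say 7 µM, before taking slopes, since the starting concentration can inhibit uncoupled vesicles disproportionately.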